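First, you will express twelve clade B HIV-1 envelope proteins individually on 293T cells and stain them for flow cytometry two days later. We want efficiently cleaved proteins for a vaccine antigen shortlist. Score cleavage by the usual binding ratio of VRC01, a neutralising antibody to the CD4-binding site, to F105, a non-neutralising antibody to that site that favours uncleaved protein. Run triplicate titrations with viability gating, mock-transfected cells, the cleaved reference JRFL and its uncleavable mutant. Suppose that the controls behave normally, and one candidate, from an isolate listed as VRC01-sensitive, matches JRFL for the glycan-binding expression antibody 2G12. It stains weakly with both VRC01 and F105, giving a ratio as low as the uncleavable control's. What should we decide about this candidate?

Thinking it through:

A low ratio can come from a large denominator or a small numerator. The uncleavable control should score low because it binds F105 well. This candidate binds F105 weakly, so it reaches the same number by another route, and dividing two weak signals magnifies any error in background subtraction.

Is there simply too little protein on the surface? Matching JRFL for 2G12 makes that unlikely. Heavy shedding of gp120 is also a poor explanation, because the 2G12 epitope is on gp120 and would leave with it.

Could the candidate differ from JRFL at the antibody footprints? Both antibodies target the CD4-binding site, so local sequence or glycan differences could weaken both regardless of cleavage. The ratio assumes comparable intrinsic recognition, which the JRFL controls cannot establish for another envelope. Does the VRC01-sensitive listing settle that? It makes outright epitope loss less likely, but sensitivity covers a wide range of potencies, and the expressed clone may differ from the tested virus. Neutralisation also involves only functional spikes, often after longer incubation, whereas staining samples everything on the cell.

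Might much of the protein be misfolded, then? That is plausible, since 2G12 recognises a mannose cluster that can survive when the CD4-binding site is malformed. Misfolded protein would be a poor antigen. Yet a well-cleaved, tightly closed trimer that excludes F105 and binds VRC01 slowly could give the same three readings. These possibilities call for opposite decisions, and repeating the titrations would not separate them.

I would record the candidate as unresolved and keep it in contention, since I am fairly sure this ratio does not measure its cleavage. I would blot biotinylated surface protein for gp120 versus gp160 beside both JRFL controls, and stain with a trimer-dependent antibody such as PGT145 to assess folding, remembering that a negative could reflect another missing epitope. It earns a shortlist place if the surface protein proves mostly cleaved and there is evidence of native trimers.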